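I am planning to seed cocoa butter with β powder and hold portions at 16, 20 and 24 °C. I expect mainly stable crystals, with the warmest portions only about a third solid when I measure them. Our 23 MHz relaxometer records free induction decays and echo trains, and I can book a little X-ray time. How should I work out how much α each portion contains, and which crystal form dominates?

Collect roughly 100 µs of free induction decay plus a CPMG train through the liquid decay, and fit restricted distributions. In butter like yours, the standard three-term fit with one fixed sinc mislabels about a fifth of the signal as α, and it could reverse your warmest call.

Let only non-negative amplitudes vary. Represent α by 20 Gaussians, exp[−½(t/T)²], evenly spaced over T = 11–13 µs. Represent β/β′ by 40 functions exp[−½(Bt)²]·sin(At)/(At), evenly spaced over A = 0.145–0.190 µs⁻¹. Tune B from 0.06 µs⁻¹ and freeze it. Include 100 log-spaced exponentials, exp(−t/T), in each of three ranges: 17–45 µs (also β/β′), 50 µs–2 ms (semisolid) and 2 ms–1.2 s (liquid). Divide each class sum by the total, pooling both β/β′ sets.

Why the standard fit errs is unsettled. A single sinc may be too inflexible, leaving the Gaussian to take up the remainder, or its constants may just be poorly chosen. Either way, distributions remove most of the excess. Report their fractions as semi-quantitative, and spend your X-ray time on the 24 °C portions.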